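An enzymologist would naturally expect a protein's radical to absorb light equally well alone or with a binding partner. Yet the partner can weaken the absorbance, possibly by shielding it. Fitting with the separate proteins' spectra then undercounts radicals. Whenever a fixed ingredient of a fit is wrong, the estimated ones compensate.

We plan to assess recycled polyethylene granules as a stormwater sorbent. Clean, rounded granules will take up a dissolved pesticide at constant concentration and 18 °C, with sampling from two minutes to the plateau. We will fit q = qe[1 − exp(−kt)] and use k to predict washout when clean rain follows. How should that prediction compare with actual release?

This calculation also takes a shape on trust, so match the parts:

- **Fixed:** the reference spectra, and here one exponential from zero.
- **Overlooked:** dimming on binding, and here rapid uptake while diffusion layers form.
- **Distorted:** the radical count, and here k.

The directions differ, because dimming removes signal whereas the transient adds uptake. Expect k to be too high and the late stage of washout to be slower than predicted, although the first release may be faster.

The enzymologist needs a second instrument, but you can reanalyse the same curve. A fit through zero can look good with k inflated tenfold, so free the intercept and leave out (0,0). That usually comes within about twofold of an explicit transient model. Fit that model too, and if it reliably removes the early misfit, use its k for the slow phase of release, allowing separately for an initial burst.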